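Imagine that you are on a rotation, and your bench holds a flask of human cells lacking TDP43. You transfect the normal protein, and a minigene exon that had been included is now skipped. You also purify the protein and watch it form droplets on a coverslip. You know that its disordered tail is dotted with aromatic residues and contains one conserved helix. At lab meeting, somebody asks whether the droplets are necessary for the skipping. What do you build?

Many of you would spare the helix and strip out every other aromatic. Splicing would suffer, and you would credit the droplets. But you would have discarded two tryptophans beside the helix that help skipping, and droplets can form without those. So take one residue type at a time. Turn just the tail's phenylalanines into serines, and mutate the tryptophans separately. Compare everything at equal expression. The phenylalanine version stops condensing yet splices nearly normally, which argues that visible droplets are unnecessary here. Always use the smallest substitution that stops condensation.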